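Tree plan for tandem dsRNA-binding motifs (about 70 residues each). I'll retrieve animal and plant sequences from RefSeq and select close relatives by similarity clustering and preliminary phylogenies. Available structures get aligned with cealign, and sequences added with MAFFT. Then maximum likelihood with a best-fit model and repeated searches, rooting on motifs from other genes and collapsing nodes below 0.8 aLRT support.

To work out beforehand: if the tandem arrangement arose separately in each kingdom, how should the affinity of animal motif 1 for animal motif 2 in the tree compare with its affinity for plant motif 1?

If each kingdom duplicated its own single motif, animal motifs 1 and 2 share an ancestor more recent than the animal–plant split. If the tandem predates that split, each motif has its own older lineage, and the two motif 1 groups belong together.

Following those lineages into your dataset, retrieval and clustering could leave divergent relatives behind, or retain motifs recruited from another gene. Recruitment could create a tandem without making its two motifs sisters, while gene conversion could homogenise an old tandem. Neither is the default expectation for distinct, long-diverged motifs, but keeping related families in the preliminary trees will help expose recruitment.

At alignment, residues could land in the wrong columns. To manufacture kingdom-specific groups, those errors would have to consistently unite motifs 1 and 2 within each kingdom. The conserved αβββα fold anchors your structural alignment, and ambiguity should lie mostly in loops, so weakened support is likelier than a convincing false history. Finally, about 70 residues retain limited deep signal, so collapsing nodes below 0.8 may remove the decisive branch. That would leave the question unresolved without favouring either history.

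Under separate origins by duplication, animal motif 1 should be more closely related to animal motif 2 than to plant motif 1, with the two plant motifs likewise grouping together. Read this from supported common ancestors in the rooted tree. Animal motif 1 grouping with plant motif 1, and motif 2 with motif 2, would instead support a shared ancestral tandem.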